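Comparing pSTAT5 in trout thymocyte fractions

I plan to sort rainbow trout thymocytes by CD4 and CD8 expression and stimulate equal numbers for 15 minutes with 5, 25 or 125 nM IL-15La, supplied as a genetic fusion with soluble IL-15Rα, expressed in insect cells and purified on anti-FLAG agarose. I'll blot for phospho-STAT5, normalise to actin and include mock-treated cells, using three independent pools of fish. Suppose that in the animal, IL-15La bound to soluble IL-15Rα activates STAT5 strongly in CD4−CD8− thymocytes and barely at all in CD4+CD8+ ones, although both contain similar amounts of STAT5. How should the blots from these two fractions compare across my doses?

Your cytokine is tethered to IL-15Rα, whereas the natural complex is noncovalent, so it is worth asking whether the fusion could favour different cells. In the IL-15 family, the α chain holds the cytokine tightly, stabilises it and presents it to the signalling β and γ chains. A flexible tether mainly keeps that pair together. It might shift potency, but to change the pattern it would have to abolish binding or confer a new receptor specificity, and neither is likely. Both fractions also receive the same protein over a 25-fold dose range.

The blots should therefore mirror the animal. CD4−CD8− cells should give a clear pSTAT5 band above mock, probably already visible at 5 nM and strengthening at 25 and 125 nM, or levelling off if the receptors saturate early. CD4+CD8+ cells should stay at or near mock, with at most a faint band at the top dose. Since STAT5 abundance is similar, the difference after actin normalisation will reflect responsiveness to the complex, and it should recur across your three pools.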